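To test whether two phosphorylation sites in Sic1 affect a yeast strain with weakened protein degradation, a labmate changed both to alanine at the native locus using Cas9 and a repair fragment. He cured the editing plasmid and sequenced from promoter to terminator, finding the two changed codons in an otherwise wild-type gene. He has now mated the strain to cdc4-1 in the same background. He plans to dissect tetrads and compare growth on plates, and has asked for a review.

The cross is sound, and he should continue with the diploid he has.

A reviewer should pause when a phosphosite allele comes fused to a tag. In the case of net1-6cdk, the TEV-9Myc version reportedly aggravates mitotic exit mutants that the untagged version rescues. This is a single example resting partly on unpublished observations. Even so, a tagged allele is worth remaking before a cross, because tagging the wild type does not control for something that happens only on the mutant protein.

His sequencing settles that concern. From promoter to terminator, the only changes are the two he intended, so nothing is fused to Sic1. Remaking the allele would give him the same strain again, and tagged controls would answer no question he has. The remaining work is routine.

1. Sporulate the diploid and let the dissected spores grow at 23°C.
2. Determine the SIC1 and CDC4 genotypes from DNA. If double mutants seem to be missing, infer the genotypes of dead spores from their surviving sisters.
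3. Pick several double mutants from different tetrads, along with siblings of the other three genotypes.
4. Verify that siblings carrying cdc4-1 alone still fail at high temperature, and find their growth limit.
5. Match the culture densities and spot tenfold dilutions side by side. Include temperatures just below the limit to expose enhancement and just above it to expose suppression.
6. Photograph the plates after equal incubation and compare each double mutant with the single mutants on the same plate. Disagreement among isolates should prompt a search for another segregating mutation.

If the isolates agree, he can report the outcome as an effect of the two substitutions on cdc4-1 growth. A statement about the rate of Sic1 degradation would need its own measurement.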